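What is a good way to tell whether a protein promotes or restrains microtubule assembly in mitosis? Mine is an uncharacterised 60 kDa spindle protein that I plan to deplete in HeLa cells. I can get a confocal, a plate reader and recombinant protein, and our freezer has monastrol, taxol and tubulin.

Best answer. Your question is about direction, so choose readouts that separate the alternatives. One that can look identical under both will seem to confirm whichever you expected.

Your drugs invite the monoaster assay, where taxol-rescued asymmetry is commonly read as loss of a growth restraint. Yet losing an assembly promoter can produce it too, so you could get the role backwards. The cause is unknown and labs report mixed results, so check your own protein.

Use monoasters only to establish involvement in spindle dynamics. For direction, ice cells for an hour, rewarm, and measure prometaphase spindle volume from time zero. Slower regrowth after depletion suggests a promoter. Then incubate 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, where buffer and BSA controls should stay unassembled. Follow absorbance at 340 nm and confirm filaments microscopically. To detect inhibition, raise tubulin until controls assemble. Name the role when cells and biochemistry agree.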